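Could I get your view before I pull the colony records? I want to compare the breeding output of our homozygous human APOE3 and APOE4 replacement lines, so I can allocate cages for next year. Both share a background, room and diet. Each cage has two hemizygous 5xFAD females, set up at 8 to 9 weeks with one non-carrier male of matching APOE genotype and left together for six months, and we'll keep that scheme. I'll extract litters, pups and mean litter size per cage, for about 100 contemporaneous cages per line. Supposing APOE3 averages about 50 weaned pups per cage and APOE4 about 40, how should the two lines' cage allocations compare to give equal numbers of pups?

The useful quantity for allocation is weaned pups per cage over the same breeding period. Background, room, diet, starting age, trio structure and calendar time are matched, and next year's scheme will be the same as the one recorded.

The 5xFAD transgene could affect maternal performance differently with APOE3 and APOE4, so its effect need not cancel. That would matter for attributing the gap to APOE alone, but next year's mothers will carry it too, making any such effect part of the yield being forecast. Likewise, pooled litters in trios can blur litter counts and sizes, but they leave total weaned pups per cage intact.

Omitting unproductive cages could bias the comparison, although erasing the gap would require roughly a fifth of APOE3 cages to be missing failures, with none missing for APOE4. Nothing suggests that, and the averages should simply include every cage set up.

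The APOE4 line therefore needs 50/40, or 1.25 times as many cages: five for every four APOE3 cages, or about 56% of the total. For 1,000 weaned pups per line over six months, that means about 20 APOE3 and 25 APOE4 cages. Roughly half the pups in each line should carry 5xFAD.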